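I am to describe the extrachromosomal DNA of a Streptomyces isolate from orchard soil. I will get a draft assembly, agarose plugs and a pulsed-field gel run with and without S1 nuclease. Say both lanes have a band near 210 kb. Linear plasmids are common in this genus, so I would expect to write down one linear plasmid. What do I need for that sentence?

My sentence makes two claims, and the gel settles neither. Some circles run at the same position in both lanes. A band can also conceal a second plasmid, a circle of similar size that sits in the well until S1 opens it. Whether that masking occurs in Streptomyces is unknown, so I will check this isolate.

I will search the unplaced contigs for candidates, especially those with replication genes, and make a probe for each that does not cross-hybridize. Then I will blot equally loaded untreated and treated lanes with the wells still attached. If one signal shifts from the well onto another plasmid's 210 kb band, I have two plasmids there. A signal on the band in both lanes gives me one replicon whose shape is still open.

For shape, I need an enzyme that cuts that replicon once, well away from its supposed ends. A circle yields one full-length piece, while a linear molecule yields two shorter pieces, of which my probe may see just one. I will write "one linear plasmid" once assembly and blots agree on one and the digest shows it is linear.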